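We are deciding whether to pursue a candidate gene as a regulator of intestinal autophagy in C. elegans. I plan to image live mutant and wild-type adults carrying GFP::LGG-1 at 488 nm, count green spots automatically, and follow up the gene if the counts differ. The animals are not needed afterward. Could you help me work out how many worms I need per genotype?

First make sure the spots are your reporter. Autofluorescent gut granules get counted too, and more worms cannot correct that bias. Briefly fix both genotypes in 95°C water alone, using the shortest exposure, from seconds to a minute, that darkens untagged intestines. Granule fluorescence nearly vanishes, whereas reporters anchored in autophagic membranes generally persist in place. Soluble GFP::LGG-1 may dim, so recheck your detection threshold and compare puncta with live siblings in granule-free areas. Then estimate your sample size from the variation between fixed worms.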